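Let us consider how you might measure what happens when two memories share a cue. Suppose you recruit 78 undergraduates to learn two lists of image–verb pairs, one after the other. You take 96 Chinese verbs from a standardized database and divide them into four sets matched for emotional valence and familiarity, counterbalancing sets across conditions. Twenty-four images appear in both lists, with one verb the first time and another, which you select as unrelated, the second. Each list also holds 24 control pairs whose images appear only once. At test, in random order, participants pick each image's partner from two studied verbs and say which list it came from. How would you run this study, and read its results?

Picture a participant meeting a familiar image with a new verb. The old verb may come to mind, and if the two are related, she could link them and soften the competition. To distort your result, though, that would have to happen systematically across many of the 24 images. You have selected unrelated verbs and counterbalanced matched sets, so occasional personal associations should mostly add noise. Check that the pairings remain unrelated in every rotation.

At test, she may meet a shared image twice, and the first trial could remind her of the other pairing or let her infer its list. Random ordering spreads this across both lists, and analysing only each image's first test will show whether it matters.

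I would run the study as designed, with about three seconds per pair and a brief distractor task after each list. Draw each foil from a different image in the same list, so there is only one correct answer, and record choice accuracy, correct-response time and list accuracy separately. Compare shared-image pairs with controls from the same list, which matches them for delay and fatigue. A first-list cost indicates retroactive interference, and a second-list cost indicates proactive interference. Expect modest accuracy effects, since recognition reduces competition, and look for slowing even where accuracy holds. Poorer list judgements with intact choices would indicate source confusion. You can reasonably attribute these differences to sharing a cue.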